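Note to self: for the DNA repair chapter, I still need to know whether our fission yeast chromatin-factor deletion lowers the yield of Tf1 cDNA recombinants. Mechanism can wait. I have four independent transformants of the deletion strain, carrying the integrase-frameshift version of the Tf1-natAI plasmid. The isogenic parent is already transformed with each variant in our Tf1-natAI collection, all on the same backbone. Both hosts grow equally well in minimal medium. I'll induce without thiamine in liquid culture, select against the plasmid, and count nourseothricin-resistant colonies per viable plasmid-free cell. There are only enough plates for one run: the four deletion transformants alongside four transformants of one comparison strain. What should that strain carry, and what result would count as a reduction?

Your deletion transformants carry Tf1 without functional integrase. They can still make particles and cDNA, so resistant colonies remaining after plasmid loss should arise mainly through cDNA recombination. That is the yield you want, and the comparison has to measure the same thing.

Consider what the parent would give with each plasmid. Intact Tf1 adds integration, which you would expect to outproduce recombination severalfold or more. Against that, a perfectly normal deletion strain would look defective. A variant unable to make cDNA gives only background, so it cannot tell you the normal yield. The parent with the same integrase frameshift leaves the host deletion as the only intended difference.

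Could background swamp that comparison? The artificial intron keeps the donor marker inactive until it has been spliced and copied, and counterselection removes plasmid-bearing cells. Spontaneous nourseothricin resistance should be much rarer than cDNA recombination. Neither justifies spending your only comparison on a negative control.

Growth differences are also unlikely to mislead, because the hosts grow equally and you divide by viable plasmid-free cells. The deletion might lower Tf1 expression or cDNA supply, but that would explain a lower yield without invalidating it, and you have set mechanism aside.

That leaves noise. A count of 100 colonies carries about ten percent sampling error, whereas ten colonies carry about thirty percent. Early events can also inflate individual liquid cultures, so the transformants are your replicates. If they scatter by thirty percent, four per host give roughly twenty percent uncertainty in the ratio. A halving should be visible, while a drop of a fifth probably will not.

Use four parent transformants carrying the same integrase-frameshift Tf1-natAI plasmid, induced alongside the deletion, and aim for at least 100 resistant colonies per parental culture. Compare the log frequencies, and call it a reduction if the 95 percent confidence interval for the deletion-to-parent ratio lies wholly below one. I am very confident in that comparison, though one run may leave a small effect unresolved.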